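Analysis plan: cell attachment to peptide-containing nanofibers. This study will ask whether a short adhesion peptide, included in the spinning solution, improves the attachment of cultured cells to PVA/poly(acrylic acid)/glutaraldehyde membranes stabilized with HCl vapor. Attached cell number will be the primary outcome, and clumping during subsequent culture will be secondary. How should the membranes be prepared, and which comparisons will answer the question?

The result depends chiefly on the first soak after curing. In water, blended peptide escapes gradually over a day, and cells clump or detach from fibers that appear sound. A water-only design could thus reject a useful peptide. Soaking in NaOH improves adhesion by keeping the peptide in the membrane. The means of retention is unknown and will not be reported as covalent bonding.

**Fabrication.** Peptide at 100 µg/mL will be stirred into 10% w/v PVA and 0.2% w/v poly(acrylic acid) for 12 hours at 85 °C. After cooling to 25 °C, the solution will receive glutaraldehyde to 2% and be spun. Plain membranes will be made identically without peptide. All will be heated at 60 °C for 40 seconds and cured in HCl vapor for 2 minutes.

**Allocation.** With no earlier soak, half of each type will enter 1 M NaOH and half will enter water, for 12 hours at room temperature. All four groups will be washed with culture medium until they hold the same normal pH.

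**Measurement.** Equal numbers of cells will be seeded. A few hours later, plates will be shaken at 50 rpm for 10 minutes, loose cells removed, and attached cells measured. Unshaken counts can conceal the difference and will not serve as the primary outcome. Parallel wells will be followed for clumping, and labeled peptide will be used to check retention in medium over the culture period.

**Interpretation.** The peptide plus NaOH group will be compared with both NaOH-treated plain PVA and water-soaked peptide membranes. An equal gain on treated plain PVA will point to a surface effect. An equal peptide benefit after water will justify omitting NaOH only if it persists throughout culture, since leaching and clumping accumulate. If the gain appears only with peptide plus NaOH, we will adopt that preparation for the remaining work.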